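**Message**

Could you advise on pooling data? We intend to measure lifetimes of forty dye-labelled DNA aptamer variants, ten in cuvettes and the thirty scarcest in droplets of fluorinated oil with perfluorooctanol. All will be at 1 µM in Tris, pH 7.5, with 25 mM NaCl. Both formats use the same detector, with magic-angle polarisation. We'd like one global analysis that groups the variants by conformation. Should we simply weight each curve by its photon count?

**Reply**

Rotational motion is a common source of false lifetime components, but your magic-angle detection deals with it. The pooling itself needs more thought, because only some of your samples will be exposed to an extensive oil surface. Whenever the container can influence the measurement, differences between containers become entangled with differences between samples, and no weighting separates them.

Your analysis might thus sort the scarce variants into their own conformational class merely because they were in droplets. Their decays could be shifted either way.

There is a specific reason to check. In perfluorodecalin/perfluorooctanol droplets, a fluorescein/dabcyl DNA hairpin gives distorted decays at low salt, despite being insensitive to salt in a cuvette. This probably involves the interface, and it disappears at 150 mM NaCl. I can't promise that your aptamers and oil share either the problem or that threshold.

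Before spending the scarce material, make 150 mM NaCl your starting condition in both formats and all aqueous inlets, and confirm that it is compatible with the folding you want to study. Measure several plentiful variants both ways. If pooling is justified, each variant's two curves should fit with shared lifetimes and amplitudes. If they don't, increase the salt in both formats. Should that fail, or should the aptamers need low salt, try a better-passivating surfactant, and pool only after the paired measurements agree.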